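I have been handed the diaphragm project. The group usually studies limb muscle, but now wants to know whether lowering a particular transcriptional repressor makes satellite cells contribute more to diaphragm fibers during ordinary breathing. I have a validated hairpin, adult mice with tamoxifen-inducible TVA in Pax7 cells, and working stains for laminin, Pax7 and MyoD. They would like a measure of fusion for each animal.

My first thought is that RCAS needs proliferation, but wounding the diaphragm would itself drive fusion. I shouldn't discard the vector, though. Concentrated virus given repeatedly through the circulation can transduce enough satellite cells in undamaged muscle.

So I'll give tamoxifen, wait three days, and deliver RCASBP(A) by tail vein three days running. It will carry CMV-mCherry plus either our U6 hairpin or a scramble. Fibers should still be dark in mice taken at 72 hours. Three weeks after the last dose, I'll fix the others' tissue immediately and stain it.

My measure is labeled fibers divided by labeled single cells over whole sections, which partly corrects for variable infection. If it rises along with MyoD, that suggests exit from quiescence, provided labeled control cells remain above 95% Pax7+ and below 5% MyoD+.

Experience elsewhere is inconsistent, and I can't assume diaphragm meets those benchmarks. I need a pilot counting labeled cells among all Pax7+ cells, with receptor-negative mice for background and EdU during dosing for division bias. Whatever I find describes only the transduced subset.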